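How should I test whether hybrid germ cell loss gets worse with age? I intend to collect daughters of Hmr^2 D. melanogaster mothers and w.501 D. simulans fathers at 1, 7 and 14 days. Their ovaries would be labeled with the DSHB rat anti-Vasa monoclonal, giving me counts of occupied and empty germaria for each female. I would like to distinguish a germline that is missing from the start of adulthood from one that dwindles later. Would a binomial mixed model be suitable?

That model is suitable, but those counts would not be. Your monoclonal fails to show germ cells in these hybrids until after stage 3. Occupied germaria will look vacant, so a gradual decline could pass for a germline that was already gone on day 1. Bright older egg chambers won't warn you, since the antibody stains those.

Collect every age with an anti-Vasa that detects both the melanogaster and the simulans protein, such as a cross-reactive rabbit polyclonal. A recipe that works is 1:500 after a 30-minute fix in 3.7% formaldehyde. First verify staining in germaria of each parental species, then choose your imaging settings on hybrid germaria and hold them constant across ages.

Most germaria in this cross really are empty, even in the best-developed ovaries. Any age trend therefore depends on the occupied minority, which is exactly what the monoclonal hides. Score occupancy with the validated antibody, and fit those counts with age as a fixed effect and female as a random effect.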